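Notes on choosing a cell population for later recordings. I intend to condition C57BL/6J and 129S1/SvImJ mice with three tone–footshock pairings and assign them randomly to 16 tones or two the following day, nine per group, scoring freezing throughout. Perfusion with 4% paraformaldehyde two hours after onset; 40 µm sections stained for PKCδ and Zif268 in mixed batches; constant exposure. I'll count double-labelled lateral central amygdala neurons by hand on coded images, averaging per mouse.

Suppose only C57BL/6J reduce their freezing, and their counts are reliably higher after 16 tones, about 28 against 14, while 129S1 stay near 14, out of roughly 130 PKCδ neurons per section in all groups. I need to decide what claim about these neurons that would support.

A double-labelled count depends on how many PKCδ neurons are available, so I would first ask whether 129S1 simply has fewer that stain. To explain 14 against 28, that pool would need to be about half the size. You have roughly 130 in every group, so this doesn't hold up. The fractions are about 22% in C57BL/6J after 16 tones and 11% elsewhere. Mixed batches, constant exposure and coded counting also leave little room for a staining or scoring bias confined to one group.

The 16-tone mice also get more sound and a longer session than their controls, and that doesn't cancel within a strain. However, 129S1 mice get the same extra exposure without any rise, so a general effect of stimulation is a poor explanation. It would have to be specific to C57BL/6J, for instance because Zif268 is less inducible in 129S1 neurons. The matching two-tone counts argue against a gross detection difference, although they don't prove equal inducibility. That limits what you can say about firing in 129S1, but leaves the C57BL/6J increase intact.

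Finally, the mice that extinguish also freeze less and move more. Zif268 integrates over the session, so it cannot tell you whether these cells drive the learning or follow the change in fear state. This matters for a causal claim, but hardly for choosing cells to record.

You could claim that extinction training roughly doubles the fraction of lateral central amygdala PKCδ neurons expressing Zif268 in a strain that extinguishes, with no detectable increase in one that fails to. Support that with the strain-by-tone-number interaction. Their recruitment is therefore associated with successful extinction, which makes them a sensible recording target. Expect a responsive subset, since the increase involves only about a tenth of the population, and leave necessity to a manipulation experiment.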